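Reading hastily, I'd say that a peptide barely repairs a shortened receptor in cell fusion assays. But the usual schedule suits the intact receptor. The shortened one probably engages slowly, and does much better after preincubation with peptide at its own holding temperature.

Similarly, enzymes that digest plant cell walls differ in preferred acidity. Inject them into leaves in one buffer, and a powerful one may barely soften anything. Both tests partly measure how well the conditions happen to fit.

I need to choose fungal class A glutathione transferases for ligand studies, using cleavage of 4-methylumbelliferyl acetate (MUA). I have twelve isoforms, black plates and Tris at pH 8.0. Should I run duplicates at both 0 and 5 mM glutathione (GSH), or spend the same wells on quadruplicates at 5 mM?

Quadruplicates would hold unlike proteins to one setting, penalising any that prefer another. With GSH in place of the schedule or buffer, I could get very precise zeros for usable enzymes.

I'll split the wells. These enzymes can cleave MUA slowly unaided, and GSH boosts some but pushes others below detection. I'll use 2 µM enzyme and 200 µM MUA, read for an hour, and score each condition against its own enzyme-free blank. Either positive counts. Unlike the leaf enzymes, though, they won't each continue in their fastest mixture. For ligand inhibition I'll use the GSH-free reaction, where GSH itself can be tested as a competitor.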